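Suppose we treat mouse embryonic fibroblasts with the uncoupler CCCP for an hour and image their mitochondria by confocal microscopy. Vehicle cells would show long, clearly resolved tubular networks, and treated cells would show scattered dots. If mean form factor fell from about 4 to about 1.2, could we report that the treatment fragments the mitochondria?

Start with how the number is made. Thresholding turns each fluorescent object into an outline with perimeter P and area A, and form factor is P²/(4πA).

For a circle of radius r, this gives (2πr)²/(4π × πr²) = 1, the minimum. For a long tubule of length L and width w, P is roughly 2L and A is roughly Lw, so the score is roughly L/(πw). Cutting tubules into short pieces therefore drives the score down toward 1.

Interpretation becomes difficult when controls already sit at that minimum and treatment raises the score. A dot can gain relative perimeter by lengthening, budding or blurring into a neighbor, so such a rise cannot distinguish elongation from fragmentation.

These fibroblasts, however, start with resolved networks and end with dots. Any buds or merged neighbors among those dots would push the treated score upward, so they could not have manufactured the fall. The usual reading holds. Compare form factor across independent cultures and report the drop as fragmentation.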